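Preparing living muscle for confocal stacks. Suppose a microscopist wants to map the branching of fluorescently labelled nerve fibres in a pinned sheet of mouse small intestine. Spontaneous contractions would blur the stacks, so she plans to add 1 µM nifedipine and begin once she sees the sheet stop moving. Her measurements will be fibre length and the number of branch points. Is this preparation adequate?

It is. A lone dihydropyridine becomes a problem when its effect is used to decide which channel drives spontaneous activity. In isolated mouse renal pelvis, for instance, 1 µM isradipine wipes out detectable Ca²⁺ waves that largely continue in 1 µM nicardipine, so such a claim calls for comparing drugs.

Here the measurements are anatomical, and the drug only has to prevent blur. The microscopist can see directly whether it does, and her branch counts require no knowledge of which channel was blocked. She should add the nifedipine, confirm stillness and collect her stacks.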